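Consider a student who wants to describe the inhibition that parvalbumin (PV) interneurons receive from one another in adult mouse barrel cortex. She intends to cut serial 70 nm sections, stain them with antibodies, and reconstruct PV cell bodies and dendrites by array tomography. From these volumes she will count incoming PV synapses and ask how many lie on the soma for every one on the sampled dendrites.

A ratio of counts is trustworthy when both counts capture the same fraction of their targets. The familiar definition of an inhibitory synapse, a bouton paired with gephyrin, fails this test for PV synapses in barrel cortex arrays. It captures about nine tenths of those on dendrites but only two thirds to four fifths of those on somata. The consequence follows from a simple relation:

Observed ratio = true ratio × (somatic fraction detected ÷ dendritic fraction detected).

If the true ratio were 1.2 and the fractions were 0.75 and 0.90, the student would obtain 1.0. At least some of the discarded structures are true GABAergic synapses by ultrastructure. It remains unsettled whether their gephyrin is missing, present in small amounts or inaccessible, and why this is commoner on somata.

The essential step is therefore to leave gephyrin out of the definition. Stain for PV, GAD, VGAT, synapsin and the α1 subunit of the GABA-A receptor, with gephyrin as an additional channel. Find PV boutons in which GAD, VGAT and synapsin appear on at least two successive sections. Count those with α1 directly adjoining them on at least one section, and assign each to soma or dendrite.

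Next, measure what the markers overlook, because a receptor label is not guaranteed to find every synapse or treat the compartments more evenly. Conceal α1 and gephyrin so that neither guides selection, and choose about 100 PV/VGAT contacts in each compartment of the PV cells. Restore the channels and calculate four missing fractions, one for each marker in each compartment. Displace the channels and score again to estimate coincidental pairing.

Finally, present these fractions with both the total and the receptor-confirmed contacts, since touching a cell does not prove a synapse. Calculate the ratio from the confirmed counts, and treat gephyrin labeling as a characteristic of synapses already identified.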